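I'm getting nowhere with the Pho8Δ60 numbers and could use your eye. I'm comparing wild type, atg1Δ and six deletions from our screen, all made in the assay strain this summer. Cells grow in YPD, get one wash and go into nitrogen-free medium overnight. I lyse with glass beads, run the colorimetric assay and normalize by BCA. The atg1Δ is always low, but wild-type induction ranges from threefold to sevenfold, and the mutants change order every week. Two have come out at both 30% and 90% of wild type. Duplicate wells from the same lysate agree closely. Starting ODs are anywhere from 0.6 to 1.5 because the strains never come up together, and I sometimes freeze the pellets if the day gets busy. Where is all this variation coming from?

My best bet is culture history, since matching wells largely clear the readout. In order of likelihood:

- Starting density changes induction. Keep cultures in log phase overnight, using several dilutions, and shift each at OD 0.6 to 0.8.
- Overnight starvation magnifies differences in survival and YPD carryover. Wash twice, starve for 4 hours and check viability with methylene blue.
- Freezing and lysis may vary. Snap-freeze every pellet, and standardize bead beating with cooling and PMSF.

Fold induction also magnifies noise in the small baseline, so subtract starved atg1Δ activity and report percent of same-day wild type.

To find the culprit, starve wild type from OD 0.6 and 1.5, sample at 4 hours and overnight, and compare fresh and frozen halves. If those two mutants still swing afterward, test independent transformants and GFP-Atg8 cleavage.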